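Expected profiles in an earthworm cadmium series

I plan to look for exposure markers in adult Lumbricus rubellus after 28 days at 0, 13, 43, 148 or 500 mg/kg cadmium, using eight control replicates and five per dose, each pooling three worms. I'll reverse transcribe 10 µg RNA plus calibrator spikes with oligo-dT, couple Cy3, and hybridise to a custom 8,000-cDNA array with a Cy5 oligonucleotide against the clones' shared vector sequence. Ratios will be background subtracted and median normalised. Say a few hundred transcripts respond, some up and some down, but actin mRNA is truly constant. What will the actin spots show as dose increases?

The actin spots should stay essentially flat from 0 to 500 mg/kg. Their normalised Cy3/Cy5 ratios will be about the same at every dose, giving a fold change near 1 against controls (log2 change near 0), with ordinary replicate scatter.

Cy3 reports the amount of actin cDNA in the sample. The Cy5 oligonucleotide binds vector sequence, so it reports how much DNA was printed in each spot and is independent of cadmium exposure. The ratio corrects for printing differences, and need not itself equal 1.

Median normalisation could give a constant transcript a false trend if much of the array shifted in one direction. Here, though, a few hundred responders make up only roughly 3–5% of 8,000 cDNAs, and they are split between rises and falls. The median is therefore set by the unchanged majority and will barely move, even if a few genes such as metallothionein are strongly induced. Scaling to it removes overall labelling and scanning differences and leaves actin level across the series.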